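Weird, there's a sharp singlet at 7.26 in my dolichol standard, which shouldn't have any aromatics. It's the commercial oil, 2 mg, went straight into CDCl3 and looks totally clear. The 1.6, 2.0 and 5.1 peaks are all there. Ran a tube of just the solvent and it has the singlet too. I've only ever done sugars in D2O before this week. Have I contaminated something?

No, you haven't contaminated anything. The singlet at 7.26 is the trace of ordinary chloroform present in every bottle of CDCl3, which is why your blank has it too. It's the equivalent of the HDO peak you know from D2O, and it can look large beside just 2 mg of sample. Set it to 7.26 as your shift reference and leave it out of the integration.

Your other peaks are just right for dolichol, with methyls around 1.6 to 1.7, allylic methylenes at 2.0 and alkene protons at 5.1.

A few things are handy to know with this solvent:

- Water appears near 1.56, so it can inflate your methyl integral. Your blank will show roughly how much the solvent contributes.
- Hydroxyl protons don't exchange away as they do in D2O, although dolichol's single one may be too broad or buried to see.
- CDCl3 slowly turns acidic with light and air, so keep the bottle dark and tightly closed, and use a reasonably fresh one.
- It evaporates quickly and leaches additives from plastics, so use glass pipettes and cap the tube promptly.

If you want the standard back, blow off the solvent with nitrogen and store the oil under inert gas in amber glass at −20 °C, since it oxidises in air.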